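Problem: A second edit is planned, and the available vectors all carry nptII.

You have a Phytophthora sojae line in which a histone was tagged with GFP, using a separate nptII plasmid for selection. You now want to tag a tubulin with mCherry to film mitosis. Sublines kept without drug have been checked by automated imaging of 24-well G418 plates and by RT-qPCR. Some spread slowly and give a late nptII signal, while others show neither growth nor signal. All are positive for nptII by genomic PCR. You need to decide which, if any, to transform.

Solution: Use a subline with neither growth nor transcript, and select with G418 again.

Discarding every PCR-positive subline would waste usable material. A completely silent nptII copy need not suppress an incoming one or reactivate under selection. The slow growers are the real hazard, because residual expression lets untransformed cells form many colonies. A late but specific qPCR signal therefore counts against a subline.

1. Keep several verified sublines on drug-free medium. Start early with future lines, since resistance is lost most readily soon after transformation.
2. Image them on 50 μg/ml G418 alongside wild type and a resistant line. Inspect wells scored as empty, because software can miss sparse hyphae. Reject any subline that grows.
3. Confirm that nptII transcript is undetectable while actin amplifies normally and the resistant line gives a clear nptII signal. Include reactions without reverse transcriptase, since the resident DNA can also amplify.
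4. Regenerate protoplasts that have received no plasmid. Require good recovery without drug and no colonies on G418. If any appear, change sublines, or passage further and retest.
5. Introduce the tagging constructs with fresh nptII plasmid, select at the same concentration, and repeat the no-plasmid control. Make sure the donor cannot be cut by either the new guide or the old one, which may persist.
6. If that control stays empty, purify colonies through single zoospores and genotype them. Only some will have the intended tag.
7. Compare the tagged gene's transcript with wild-type levels in growing hyphae before interpreting any films.

Switch to another selection, such as oxathiapiprolin, if background persists or if you are working with a line in which nptII itself replaced a gene. Support for reusing the marker is narrow, and yield per protoplast may differ from wild type, so try a small batch with each new recipient.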